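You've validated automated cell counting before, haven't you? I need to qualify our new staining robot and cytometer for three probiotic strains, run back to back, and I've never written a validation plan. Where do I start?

I'm an AI, so I haven't run a validation myself, but I'd start with one page stating what you'll report (total or viable cells), the working range and your acceptance limits. ISO 19344 and ICH Q2(R2) are useful guides.

After the vendor's installation and operational qualification, test each strain for linearity (five dilutions), repeatability (six preparations), intermediate precision (three days, two operators), quantification limit and agreement with manual staining. Reasonable starting limits are CVs below 10% within runs and 15% between days. For viability, include known mixtures of live and killed cells.

Pilot carryover first, since a general stain won't distinguish your strains. Run blanks after each strain's highest concentration. Shared syringes and chambers can carry over a few percent despite washing, so keep blanks between strains if that's too much. If you use FlowClean, start at 1% in ultrapure water with two water rinses, since 10% or neat can distort DAPI patterns. Your robot and stain may differ, so check patterns against hand staining. Settle the wash cycle and carryover limit before getting the plan signed off.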